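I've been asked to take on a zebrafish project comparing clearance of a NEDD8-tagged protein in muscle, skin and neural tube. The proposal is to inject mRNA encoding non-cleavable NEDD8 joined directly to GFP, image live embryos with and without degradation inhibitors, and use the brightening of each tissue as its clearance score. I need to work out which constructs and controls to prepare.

My score assumes that extra protein produces proportionate extra light. In mouse EL4 cells this very design falls short by about fivefold, and the autophagy inhibitor 3-MA can double or triple the protein without detectable brightening. I don't know that fish behave likewise, but if they do, I could call a tissue inactive while it clears the fusion briskly. Green bacteria wouldn't reassure me, since the fusion is fully bright in E. coli.

The construct matters most. I'll put SIINFEKL between NEDD8 and GFP. In EL4, that gives a much stronger response to blocking ubiquitination and retains rapid degradation. It is my best starting design, and I can test it in fish as follows.

First, I need sibling embryos expressing a destabilized GFP that is known to fluoresce and depends on ubiquitination for clearance.

Second, I'll compare MLN7243 with DMSO for both reporters. The cell culture condition is 10 µM for 3 h. I'll start there, using accumulation of the control to tell me whether the drug works in embryos.

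Third, I'll image each group and then lyse it for a GFP blot in the linear range. The whole fusion should run near 36 kDa and liberated GFP near 28 kDa. My microscope cannot tell those apart.

Fourth, I'll subtract the DMSO values and divide light gained by protein gained. Accumulation of intact fusion with a ratio like the control's supports imaging. A ratio several times smaller, or mainly free GFP, sends me back to the junction, with blots as the interim assay.

Whole embryos could hide tissue differences, so I'll repeat that comparison on dissected or sorted material. Any tissue that fails to brighten gets a blot too, even though I lose cellular resolution.

I'll request the spacer construct and the control this week, and book the full imaging series once light tracks protein.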